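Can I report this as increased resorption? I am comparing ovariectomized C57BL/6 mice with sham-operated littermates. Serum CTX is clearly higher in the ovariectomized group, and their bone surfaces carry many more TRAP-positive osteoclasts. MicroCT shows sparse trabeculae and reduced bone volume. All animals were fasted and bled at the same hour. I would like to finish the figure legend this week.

Best answer: Yes. High CTX becomes suspect when plentiful osteoclasts sit in abnormally dense bone. There, the cells may barely resorb, and dividing by TRAcP 5b is unreliable because TRAP secretion may also be impaired. Those lines need a direct resorption assay, using spleen precursors if bone has filled the marrow.

Your mice have lost bone, so the scans, cell counts and serum all agree. Compare CTX between groups as usual, with each mouse as one observation, and report increased resorption alongside the microCT findings.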